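A drugged juvenile liver fluke can lie motionless for three days with its membranes intact and its enzymes working. Stopping a parasite is easier than killing it, so counting still flukes exaggerates a drug's lethality.

Malaria cysts in a mosquito's gut likewise promise more than they deliver. In hot conditions, many infections never reach the salivary glands, and gut counts exaggerate infectiousness. Each sign can appear without the outcome that it supposedly announces.

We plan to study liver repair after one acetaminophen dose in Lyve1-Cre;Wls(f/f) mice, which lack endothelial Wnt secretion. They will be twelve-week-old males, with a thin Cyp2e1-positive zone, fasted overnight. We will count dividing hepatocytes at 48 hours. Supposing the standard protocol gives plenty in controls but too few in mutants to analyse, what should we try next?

This plan also takes an outcome on trust, although the steps leading to it could fail.

| Case | Visible sign | Assumed outcome |
|---|---|---|
| Fluke | Stillness | Death |
| Mosquito | Gut cysts | Infectiousness |
| Liver | Drug-activating Cyp2e1 | Necrosis |

We could overestimate injury and mistake an unharmed liver for one that cannot regenerate. After a single dose of CCl4, which Cyp2e1 also activates, these mutants can show no detectable damage despite positive staining. For acetaminophen, that is only a suspicion. Even with CCl4, other zonation mutants show reduced or unchanged injury.

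First, then, measure ALT/AST and necrosis within the first day in both genotypes, alongside vehicle groups. If mutants are spared, change to Cdh5-CreERT2, giving the toxicant first and three daily tamoxifen doses afterwards. Pilot whether deletion comes soon enough, and confirm that initial injury matches identically treated Cre-only controls before comparing repair.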